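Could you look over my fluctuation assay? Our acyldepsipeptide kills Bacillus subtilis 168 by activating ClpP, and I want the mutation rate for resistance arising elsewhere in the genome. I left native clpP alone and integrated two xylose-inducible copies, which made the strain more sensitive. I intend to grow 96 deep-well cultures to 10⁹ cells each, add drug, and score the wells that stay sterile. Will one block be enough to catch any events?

Your three genes feed subunits into the same dispensable, double-ring complex. An ordinary missense change that spoils assembly can trap wild-type subunits in inactive rings, so one mutation may suffice, however sensitive the strain is. At a single-copy frequency of, say, 10⁻⁶, each well would hold about 1,000 mutants, and none would stay sterile.

1. Pilot both parent and engineered strains at 10⁵ to 10⁹ cells per well, expecting similar rates.
2. Immunoblot ClpP in both, with and without xylose, with and without drug. Use the drug-treated samples to estimate each locus's share, because the induced native promoter can swamp your inserts.
3. Measure survivors' minimal inhibitory concentrations using small inocula. Provisionally assign high values to the strongest locus and intermediate values to weaker ones.
4. Sequence each copy and promoter separately. Only isolates with all three intact merit genome sequencing, and there may be none.

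The evidence for this behavior is narrow, so let your pilot decide. If the rates match, rethink the strain before filling more blocks.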